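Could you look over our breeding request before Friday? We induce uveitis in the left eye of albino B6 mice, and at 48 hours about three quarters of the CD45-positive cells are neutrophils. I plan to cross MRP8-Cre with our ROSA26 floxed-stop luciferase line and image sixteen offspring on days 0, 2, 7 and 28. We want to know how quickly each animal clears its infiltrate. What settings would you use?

Please change the cross to LysM-Cre, which matters more than any setting. MRP8-Cre, also called S100A8-Cre, fits your cell counts, yet an inflamed eye that glows after removal can look just like its partner in the living mouse. You need contrast against the surrounding tissue, whose emission is substantial and differs from visit to visit.

Begin with a few animals, as this advice has only a narrow evidence base. Give luciferin from one aliquoted lot ten minutes ahead, dilate with phenylephrine, and mask the snout and ears. Try three-minute exposures and average three or four. For each visit, take left eye flux minus right eye flux, then divide by flux from the fur between the ears. Avoid fold change from day 0, which counts general brightening as inflammation.

Commit the sixteen mice once that score exceeds preinduction and sham levels and parallels flow cytometry. Verify disease by optical coherence tomography. If diseased eyes lack contrast, image the cleaned, excised globes, where a newly visible difference would suggest masking. Keep your neutrophil staining, because LysM will report clearance of myeloid cells as a whole.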